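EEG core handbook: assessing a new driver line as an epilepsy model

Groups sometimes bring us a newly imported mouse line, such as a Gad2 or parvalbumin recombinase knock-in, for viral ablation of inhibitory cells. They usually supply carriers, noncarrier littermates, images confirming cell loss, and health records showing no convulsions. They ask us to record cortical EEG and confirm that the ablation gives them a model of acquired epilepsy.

1. Randomize identically operated carriers to ablation or control. Noncarriers alone are inadequate because a driver line may itself be susceptible. Vgat-FlpO heterozygotes, for example, can seize after injection and implantation without ablation, at rates like those weeks after ablation. That evidence is limited and may not transfer, so test each colony.
2. Trigger ablation separately from surgery, with receptor-plus-saline and reporter-plus-trigger carrier controls. This permits a baseline and accounts for each reagent.
3. Allow two weeks of recovery, then record at least one week of continuous video-EEG, because handling misses seizures. Record longer when events are rare or clustered.
4. Continue through ablation and at least four more weeks. Score each week separately, because the clearest effect may come first.
5. Subtract the control carriers' mean change in seizure frequency from the ablated carriers' mean change. Simply counting affected mice misleads when many already seize.
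6. Check control stability and whether baseline predicts response, since both affect interpretation.
7. Report at most worsened epilepsy if mice seized at baseline. Images of cell loss cannot establish what caused the seizures.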